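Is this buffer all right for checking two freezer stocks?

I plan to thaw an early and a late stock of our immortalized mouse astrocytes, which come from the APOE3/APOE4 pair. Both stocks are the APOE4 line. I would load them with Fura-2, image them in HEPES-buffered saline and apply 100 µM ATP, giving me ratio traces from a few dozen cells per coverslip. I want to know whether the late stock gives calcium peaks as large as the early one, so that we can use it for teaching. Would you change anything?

Your saline is fine for this job.

The bath becomes a problem when you compare ATP peak heights between the APOE3 and APOE4 lines. In 10% fetal bovine serum, APOE4 peaks are about 2.5 times as high. Serum lipoproteins hold the APOE3 peaks down, and within 2-5 minutes in saline those peaks climb to the APOE4 level. Anyone making that comparison has to keep serum in every solution or they will get a false negative.

Both of your stocks are APOE4, however, and that line's ATP peaks stay the same when serum is removed. You can follow the usual routine.

1. Plate both stocks at the same density, and give them the same recovery time after thawing and the same feeding schedule.
2. Load them with the same concentration of Fura-2 AM for the same time.
3. Wash two or three times in saline, and allow 20-30 minutes for de-esterification.
4. Record a steady baseline, then apply 100 µM ATP made up in that saline. Keep the temperature, flow rate and camera settings constant, and alternate the stocks through the session.
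5. Subtract the background at each wavelength and calculate the 340/380 ratio. For each cell, take the highest ratio after ATP and subtract the mean resting ratio.
6. Average the cells on each coverslip, then average the coverslips for each stock on that day. Repeat with independent platings, since neighboring cells are not independent replicates.

Decide beforehand how much loss of response you could tolerate in a class, and compare the difference between stocks, with its confidence interval, against that margin. If the late stock stays within it, use that stock for teaching. If it falls clearly short, expand the early one.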